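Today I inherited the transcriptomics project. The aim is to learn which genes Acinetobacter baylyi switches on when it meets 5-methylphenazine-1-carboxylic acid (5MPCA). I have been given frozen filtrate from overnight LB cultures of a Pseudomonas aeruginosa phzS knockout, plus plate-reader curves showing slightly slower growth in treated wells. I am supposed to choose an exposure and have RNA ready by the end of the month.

Any spent medium will change gene expression, so I could get a convincing gene list with no 5MPCA present. Knocking out phzS does not ensure that the intermediate builds up. Reports from different labs conflict, so I will first test these tubes by positive-mode LC-MS, looking within 10 ppm of m/z 239.0815.

If there is little signal, I need E. coli K-12 constitutively expressing plasmid-borne phzA-G, phzM and phzS with the nucleotide 998 frameshift. I won't drop phzS altogether, because that is untested. I'll shake it overnight in LB at 30 °C, with antibiotic to keep yield up if our Acinetobacter tolerates it. Then I'll spin, filter and confirm production.

Empty-vector, phzA-G-only and intact-pathway filtrates need identical antibiotic carryover. Everything gets 5 mM dithiothreitol at the last moment, since reduction raises potency. That could shift transcription too, so I'll titrate it and include it alone.

Only then can I choose a mildly inhibitory exposure from aerated twofold dilutions. My gene list will describe the response to 5MPCA plus its red derivatives.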